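# Measuring NK responses after influenza vaccination

In blood mononuclear cells from naturally exposed adults, cultured in pooled human serum, inactivated influenza induces NK CD107a and CD25 even before vaccination. With serum held constant, vaccination raises antigen-induced CD107a only slightly and leaves CD25 unchanged, so these markers alone can miss a vaccine effect. On average, IFN-γ rises at two to four weeks, mainly in cytomegalovirus-seronegative donors, and wanes by twelve. Many individuals show no rise, so compare groups.

Serum IgG supports CD107a and CD25. Existing antibody might explain why they barely change, but this has not been shown, nor has depletion been shown to uncover a vaccine effect. IFN-γ and CD107a depend on IL-2. CD25 does not detectably depend on it, but type I interferon contributes to CD25 in cytokine-supplemented preactivation cultures.

Donors' post-vaccination plasma can raise CD107a after intramuscular seasonal or adjuvanted pandemic vaccine, but expect no rise after intranasal vaccine. Four-week plasma can instead lower CD107a in 18-hour whole-virus cultures, and the difference is unexplained.

Thaw each donor's visits together and rest the cells for 4–6 hours without cytokines. Culture 200,000 cells for 18 hours in 10% pooled AB serum from one lot, with and without antigen. Add anti-CD107a at the start, and monensin and brefeldin A at 15 hours. For weak responses, add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.

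- **For cellular effects,** measure IFN-γ at baseline and two weeks, stratified by cytomegalovirus status.
- **For seropositive donors,** include antigen-free wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18, which can reveal enhancement that antigen largely misses.
- **For IgG's contribution,** compare intact and protein G-depleted portions of your serum. Confirm depletion by anti-influenza ELISA, expecting roughly 95% removal.
- **For antibody-mediated vaccine effects,** measure CD107a with paired pre- and post-vaccination plasma on the same baseline cells, separately by vaccine type. Two-week plasma, split antigen and six-hour cultures are workable starting conditions.

Results differ between labs, so pilot several donors. If depletion lowers CD107a and CD25 but spares IFN-γ, proceed. If IFN-γ shifts, compare visits only within one medium. If nothing falls, repeat the ELISA. If post-vaccination plasma changes CD107a, proceed; otherwise vary timing and antigen form before concluding there is no effect. Without a pilot, compare visits in intact serum.

The cellular pattern applies to unadjuvanted seasonal vaccine and is not established for children, new antigens or adjuvanted vaccines. Keep the usual fixed serum and read IFN-γ when asking whether the cells changed. Use paired plasma and read CD107a when asking whether the antibodies changed.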